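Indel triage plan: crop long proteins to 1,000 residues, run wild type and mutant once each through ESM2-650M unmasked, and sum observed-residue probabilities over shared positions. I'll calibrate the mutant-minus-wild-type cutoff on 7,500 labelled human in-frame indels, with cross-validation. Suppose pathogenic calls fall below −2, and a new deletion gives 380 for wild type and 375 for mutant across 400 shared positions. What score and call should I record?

The score is 375 − 380 = −5, which is below the −2 cutoff and so reads as pathogenic. Unmasked scoring lets the model see each residue, which could inflate probabilities and mute the deletion's effect on its neighbours. The wild-type mean of 0.95 per position fits such inflation. To overturn the call, though, it would have to put this variant on a different scale from the cutoff. Both sequences and all 7,500 calibration indels are scored the same way, so the threshold already reflects that compression, and this deletion clears it by three units. The straightforward reading holds: record −5, predicted pathogenic.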